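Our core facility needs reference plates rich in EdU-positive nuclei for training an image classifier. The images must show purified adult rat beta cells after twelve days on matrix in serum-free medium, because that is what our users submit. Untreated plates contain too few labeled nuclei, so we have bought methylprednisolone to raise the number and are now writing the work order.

A nucleus is labeled only if it copies DNA during the pulse, here days 9–12. Steroid-driven entry takes about three days, which suggests dosing on day 6. By then, however, untreated cells can be alive yet unresponsive, so sparse labeling would say nothing about the steroid's potency.

Exposure must therefore begin by day 3. Because sustained treatment brings cells into cycle for roughly a fortnight, it can span the gap. Order 0.1–1 µM from day 1 through day 12, replenished every third day. Support for this deadline is slim, so pilot early and late starts first.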